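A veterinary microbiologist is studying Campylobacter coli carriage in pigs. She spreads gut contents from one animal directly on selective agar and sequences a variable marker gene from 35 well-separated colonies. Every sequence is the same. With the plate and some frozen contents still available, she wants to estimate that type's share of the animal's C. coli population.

Let type i have gut frequency pᵢ and probability wᵢ of yielding a pickable colony. Its expected share of picks is sᵢ = pᵢwᵢ / Σ pⱼwⱼ, so 35 picks all belong to it with probability sᵢ^35. This constrains sᵢ, but unknown weights leave pᵢ undetermined, however many colonies match. A minority type can supply every pick.

To eliminate these weights, deeply sequence marker amplicons directly from the contents. Sequence a whole-plate sweep too, revealing types that grew unpicked. Evidence comes from chickens and is limited, so compare both profiles with her picks.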